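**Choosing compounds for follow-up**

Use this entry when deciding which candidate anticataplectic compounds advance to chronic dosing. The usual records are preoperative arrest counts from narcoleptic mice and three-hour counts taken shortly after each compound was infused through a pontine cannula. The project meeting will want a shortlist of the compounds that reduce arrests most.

1. Never rank against preoperative counts. Cannulation and vehicle alone can lower arrests by about 95%, making inert compounds look excellent.
2. Obtain pontine vehicle counts from the same mice, because that percentage is provisional. Intraperitoneal saline cannot substitute, since it barely alters arrests.
3. If vehicle yields under one arrest per session, mark apparent suppression as inconclusive. Such data can expose marked worsening but hardly any benefit.
4. Establish a higher vehicle rate and retest before shortlisting, so that useful compounds have room to show an effect.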